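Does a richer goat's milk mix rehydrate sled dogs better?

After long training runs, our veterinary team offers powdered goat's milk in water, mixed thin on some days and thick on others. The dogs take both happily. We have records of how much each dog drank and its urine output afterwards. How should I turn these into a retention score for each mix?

Intake minus urine includes whatever water leaves in faeces. Unabsorbed milk sugar increases that loss, and hard exercise may worsen absorption even in animals that usually tolerate milk. The thick mix could therefore save urine yet leave less water behind.

Weigh each dog's droppings after each mix, and dry samples to find their water fraction. Subtract faecal mass times that fraction, urine and evaporative losses, including panting, from the water actually drunk. Compare within dogs. This reasoning draws on limited human evidence, so check whether your dogs' losses really differ.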